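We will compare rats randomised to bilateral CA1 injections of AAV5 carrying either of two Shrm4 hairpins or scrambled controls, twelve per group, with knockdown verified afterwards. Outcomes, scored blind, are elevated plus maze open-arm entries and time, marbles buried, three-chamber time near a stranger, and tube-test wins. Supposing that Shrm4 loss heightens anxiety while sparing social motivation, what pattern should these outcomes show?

Both knockdown groups should make fewer open-arm entries, spend less time in the open arms and bury more marbles than scrambled controls, while spending about as much time near the stranger as controls do. The hypothesis makes no firm prediction for the tube test, where wins against controls should stay near half unless dominance is also affected.

The plus maze carries most weight, because it sets exploration directly against avoidance of exposed space. Increased burying would support that reading, although it also reflects repetitive digging. Preserved social motivation should appear as a clear preference for the stranger's side, of similar size in all groups. We will judge that similarity from the confidence interval on the group difference. Tube-test wins reflect dominance, so extra retreats by anxious rats would not in themselves imply reduced social interest.

All these tasks require movement, so we have considered whether a general change in activity could produce the same pattern. Sluggish rats might enter the open arms less often, but they should also bury fewer marbles. Hyperactive rats might bury more, but should make at least as many arm entries. Neither change readily gives open-arm avoidance together with increased burying and normal social approach. Expressing open-arm entries as a share of total entries, from the same sessions, also largely removes overall activity from that measure. Locomotion would therefore be a poor explanation for the predicted result.

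Agreement between the two hairpins, with knockdown confirmed in CA1, will tie the effect to Shrm4. If both produce less open-arm exploration and more burying with an intact preference for the stranger, we will conclude that CA1 Shrm4 loss increases anxiety-like behaviour while sparing sociability.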